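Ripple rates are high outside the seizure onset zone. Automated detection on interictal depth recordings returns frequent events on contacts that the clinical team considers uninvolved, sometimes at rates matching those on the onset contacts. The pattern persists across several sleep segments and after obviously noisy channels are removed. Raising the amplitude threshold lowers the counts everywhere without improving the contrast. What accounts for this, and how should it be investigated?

The likeliest explanation is physiological ripples. Healthy hippocampus, occipital cortex and sensorimotor cortex produce plenty during NREM sleep, and their amplitudes overlap with pathological ones, so raising the threshold won't separate them.

Start by localizing the contacts and reviewing about 50 events each from onset and uninvolved sites, using raw traces and time-frequency plots.

- Physiological ripples are clean oscillations on a normal background, often accompanying spindles or hippocampal sharp waves. Compare rates with regional norms, such as the MNI Open iEEG Atlas, using a matching detector.
- Filtered sharp transients and muscle activity look broadband. Use a bipolar montage and require an isolated spectral peak with at least four cycles visible in the raw trace.
- Epileptic tissue outside the onset zone tends to produce ripples on spikes. Check whether these contacts join seizures early, and whether their events consistently lag those at onset contacts, suggesting propagation.
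- Strong gamma bursts can leak through the filter and pass as ripples. Find each peak in the unfiltered signal, searching well below 80 Hz, and count those under 80 Hz separately, though this may not improve the contrast.

Then recompute the contrast using only ripples on spikes, which is the change most likely to help. Count fast ripples (250 to 500 Hz) separately if you sampled at about 2 kHz or above.

If the contrast remains poor, ripple rate may not localize in this patient. Rely on ictal recordings and imaging, since high ripple rates alone don't justify widening a resection.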